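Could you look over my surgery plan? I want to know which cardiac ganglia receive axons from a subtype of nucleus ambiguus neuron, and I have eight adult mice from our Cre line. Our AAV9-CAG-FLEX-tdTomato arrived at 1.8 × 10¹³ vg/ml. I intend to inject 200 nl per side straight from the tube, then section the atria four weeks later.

Dilute the virus first. AAV in the ventrolateral medulla has been reported to cause sudden toxicity two to three weeks after injection, so you could lose mice that recovered perfectly before you ever collect their hearts.

Mix 1 µl of stock with 9 µl of cold sterile PBS, giving 1.8 × 10¹² vg/ml. On the right side only, inject 50 nl at each of three sites about 300 µm apart rostrocaudally, waiting five minutes before each withdrawal. That delivers 2.7 × 10⁸ vg, about a thirteenth of your planned dose per side.

No safe threshold is established, so take a pilot through all four weeks before committing the remaining mice. Set humane endpoints now, and check weight, breathing and activity daily. Reduce the dose if animals decline late.

Immunostain atrial sections for tdTomato and PGP9.5, and quench autofluorescence with 0.1% Sudan Black. Confirm expression in ChAT-positive ambiguus neurons and its absence from the dorsal motor nucleus of the vagus. If fibers look faint, work on the staining before adding virus.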